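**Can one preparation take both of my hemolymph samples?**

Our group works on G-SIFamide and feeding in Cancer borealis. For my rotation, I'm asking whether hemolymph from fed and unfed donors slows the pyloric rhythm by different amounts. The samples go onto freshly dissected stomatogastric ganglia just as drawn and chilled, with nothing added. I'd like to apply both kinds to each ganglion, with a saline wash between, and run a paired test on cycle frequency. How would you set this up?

**Best answer:** Give every ganglion both samples, choosing at random which half of the preparations gets fed hemolymph first. Pyloric frequency varies between animals, so pairing makes good use of your crabs.

Your labmates need separate ganglia when they compare gastric mill responses to G-SIFamide in hemolymph. One application at 1 μM, or at 10 μM in saline, suppresses that response for hours. You are adding no peptide and starting with fresh ganglia, so that exposure never occurs. Go ahead as planned.

1. Collect hemolymph from donors fed an hour earlier or left unfed for at least 24 hours. Keep it cold and use it promptly, ideally with new donors for each ganglion.

2. Surround the desheathed ganglion with a petroleum jelly well holding 300–500 μL, since one draw won't supply a flowing bath. Allow 30 minutes of rest after cutting the descending inputs.

3. Take a 15-minute baseline with saline standing in the well. Monitor temperature, because still solution warms and pyloric frequency is sensitive to that.

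4. Replace the saline with the first sample, using three exchanges, and record for 15 minutes. Handle the baseline solution the same way. You should see slowing, and the absence of a gastric mill rhythm is normal.

5. Run saline over the preparation for 60–90 minutes and confirm that frequency has settled near its starting value, as you would in any washout experiment.

6. Take another standing baseline, then apply the other sample in exactly the same manner.

7. Measure mean frequency over the same time window in each incubation, leaving out the first minute. Subtract the preceding baseline from each hemolymph value.

8. Calculate the fed change minus the unfed change for each ganglion. Use a paired t test if those differences look roughly normal, and report their mean and confidence interval. Your sample size is the number of ganglia.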